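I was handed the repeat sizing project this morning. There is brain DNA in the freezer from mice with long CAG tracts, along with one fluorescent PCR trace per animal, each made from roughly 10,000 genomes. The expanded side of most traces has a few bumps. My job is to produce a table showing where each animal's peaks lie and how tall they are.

Ten thousand genomes sounds ample, but perhaps only a few long templates actually amplify. The cause is unsettled, yet bumps like these can move and change height between reactions. Reinjecting would miss that, so I need independent PCRs for every animal, starting with three to five. I will normalize each trace by area, fit its peaks and match them across reactions. Each row will give mean position and height, their standard deviations, and how many reactions showed the peak. If few recur, I will report the averaged distribution and expanded fraction.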